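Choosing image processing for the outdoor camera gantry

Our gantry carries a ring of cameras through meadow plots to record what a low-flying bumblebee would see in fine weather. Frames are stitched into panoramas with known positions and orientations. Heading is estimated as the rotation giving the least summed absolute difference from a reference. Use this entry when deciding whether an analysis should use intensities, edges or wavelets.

1. Threshold the greyscale panoramas to find the sky, guided by their histogram. View the mask, because pale flowers and ground must remain intact.
2. Write zero into the sky of every reference and test image, and confirm reduced contrast with the vegetation. This step matters most. Edges and wavelet details already suppress uniform sky, and giving pixels the same help can raise them from roughly last to alongside edges and above wavelets at 1°/px.
3. Evaluate everything, including raw pixels, at 0.5, 1, 2 and 4°/px. Start wavelets with first-level vertical Haar magnitudes. Their advantage tends to depend on fine distant texture, which downsampling erases.
4. Record the sideways distance where 10% of positions miss by over 22.5°. Vary that angle to ensure the ranking is stable.
5. Add 5° and 10° of pitch and roll, then an obstruction, because pitch can cripple coarse edges and obstruction hurts adjusted pixels.
6. Call an encoding superior only when it beats step 2. The expected order has little support outside simulation, so let your meadow measurements decide.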